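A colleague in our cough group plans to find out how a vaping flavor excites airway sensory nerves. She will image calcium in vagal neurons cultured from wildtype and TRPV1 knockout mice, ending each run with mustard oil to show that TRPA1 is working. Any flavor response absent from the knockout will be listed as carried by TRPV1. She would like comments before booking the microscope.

Removing TRPV1 can take TRPA1 responses with it. In unsensitized mouse dorsal root ganglion cultures, deletion almost eliminates TRPA1's response to the nitric oxide donor SNAP, while acute blockade mostly spares it. Mustard oil still works there, so her control cannot exclude this.

Labs testing different agonists disagree, so her flavor and vagal cells need their own check. She should start by adding wildtype coverslips given 1 µM BCTC, a TRPV1 blocker, three minutes beforehand, and compare response sizes and responder numbers. She should list under TRPV1 only what both deletion and BCTC remove.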